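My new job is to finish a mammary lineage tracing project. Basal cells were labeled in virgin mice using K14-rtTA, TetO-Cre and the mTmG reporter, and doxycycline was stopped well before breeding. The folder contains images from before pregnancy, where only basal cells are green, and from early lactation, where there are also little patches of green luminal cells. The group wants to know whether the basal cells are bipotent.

Inheritance explains those patches only if no new labeling occurred after the drug was stopped. I cannot assume that, because this driver can become active in luminal cells during pregnancy on its own. The earlier images cannot speak to that period. K14 staining will not settle it either, as GFP persists long after transient expression ends.

What I need most is a set of mothers with the full genotype and no doxycycline history, matched for parity and day of lactation. The leak rests on slim, qualitative evidence, so I have to learn its size here. I will tally patches per unit of epithelium, their sizes and the green luminal fraction for each animal, then subtract the untreated group's average from the traced group's.

Patches lacking labeled basal neighbors would further favor a luminal source. If a surplus remains, I must consider stray luminal labeling at induction and test whether an almost fully labeled luminal layer gets diluted through pregnancy. Meanwhile, I will tell the group that the patches are probably driver leak and do not demonstrate bipotency.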